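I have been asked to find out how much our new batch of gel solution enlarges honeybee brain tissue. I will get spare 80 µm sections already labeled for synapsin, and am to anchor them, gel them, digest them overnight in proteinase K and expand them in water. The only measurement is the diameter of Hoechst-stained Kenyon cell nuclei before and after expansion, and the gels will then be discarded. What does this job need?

Seeing prestained bee sections and proteinase K together makes me wonder whether to book a second antibody round. Expanded sections generally look dimmer than conventional ones, and informal experience suggests that repeating the primary and secondary after digestion improves the signal. If I had to detect or outline synapsin-positive boutons, I would keep the first staining, plan that repeat before expansion and check it on one brain.

But my whole measurement comes from Hoechst. It binds DNA directly, and no antibody contributes to the outline of a nucleus. The synapsin channel could be blank and I would get the same answer. Restaining would cost four days and a batch of antibodies for a channel I will never use.

So the ordinary procedure will do. First, I will stain the sections with Hoechst and take calibrated stacks of Kenyon cell bodies, noting landmarks so that I can find the same region again. Second, I will anchor and gel the sections and digest them overnight at room temperature in 8 U/ml proteinase K. Third, I will wash the gels, apply Hoechst to them so that the nuclei are easy to see, and change the water until they stop growing. Fourth, I will image the same regions, keeping the gels wet and still.

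I will measure each nucleus at its widest optical section, using the same edge criterion before and after. Kenyon cell classes differ in size, so I must compare the same population, and the same nuclei where I can recognize them. The linear factor is the mean diameter after expansion divided by the mean diameter before. Samples can range from a little over twofold to about four and a half fold, so I will report each gel separately along with the spread.

I will go ahead as usual, with no further antibody incubations.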